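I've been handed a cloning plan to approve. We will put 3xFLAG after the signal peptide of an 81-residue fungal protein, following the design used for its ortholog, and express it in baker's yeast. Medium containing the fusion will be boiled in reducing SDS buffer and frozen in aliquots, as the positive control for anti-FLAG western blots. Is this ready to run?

Copying a tag between small relatives gives me pause. A charged extension can wreck contacts in one and spare the other, so this protein could be secreted normally and be entirely inactive, however well the ortholog copes. For localization, I would want rescue data and a working surrogate in reserve.

But lost activity misleads only when the fusion represents the functioning protein. These aliquots just have to show that transfer and antibody detection work. We denature them deliberately, and an inactive fusion carries the same linear epitope as an active one.

I'll approve the single construct as written, confirm a clear band and freeze the batch.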